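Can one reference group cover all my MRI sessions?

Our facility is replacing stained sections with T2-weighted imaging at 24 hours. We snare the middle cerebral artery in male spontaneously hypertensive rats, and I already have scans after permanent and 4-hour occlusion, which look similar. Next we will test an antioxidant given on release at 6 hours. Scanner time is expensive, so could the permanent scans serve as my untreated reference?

Restoring flow late can leave a bigger lesion than leaving the vessel shut, whichever instrument measures it. Your similar scans suggest that nothing is being rescued by 4 hours. They cannot reveal harm that starts afterward. For untreated release at 6 hours, budget for a lesion around 50 percent above permanent. An antioxidant that removed a third of that lesion would look useless against your proposed reference.

Book scans for vehicle rats released at 6 hours and make them the primary comparison. Scan fresh permanent animals alongside them, because the effect is not well established and varies among labs. Those two groups will tell you whether it occurs in yours.

See that the vessel refills, equalize anesthesia and feeding, and image everyone 24 hours after tying the snare. On each image, take the contralateral hemisphere area minus the normal-appearing ipsilateral area, then sum and multiply by slice thickness, assuming contiguous slices. Report swelling separately. T2 is sensitive to water, so a larger lesion on day one need not mean more tissue is ultimately lost.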